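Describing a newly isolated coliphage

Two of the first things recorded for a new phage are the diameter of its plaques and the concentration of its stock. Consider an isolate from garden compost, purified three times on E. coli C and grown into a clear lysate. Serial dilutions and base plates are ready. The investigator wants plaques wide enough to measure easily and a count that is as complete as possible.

Custom calls for a 0.5–0.75% overlay, but such gels can stunt plaques and conceal more than half of the recoverable titer. Replacing agar with agarose may disappoint as well. When both are equally dilute, agarose plaques can be fewer and half as broad, or narrower still.

The better starting point is 0.3% ordinary agar above a 1.5% base. Because these effects are not established for every phage, verify that recovery has reached a plateau. Distribute one dilution series among duplicate 0.2%, 0.3% and 0.5% overlays in three independent trials, keeping inoculum, volume and incubation uniform. Genomes above 200 kb warrant trying about 0.15% agarose too.

Plates should rest level for 30 minutes near 20 °C, the softest for longer, and remain lid-up if liable to slip. Diameters come from photographs with a ruler, and titer equals count / (milliliters plated × dilution).

Where log titer ceases to rise with softening, standardize on the weakest gel that holds and leaves plaques distinct. This gives the best recovery under those conditions, although some infectious particles may still escape detection.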